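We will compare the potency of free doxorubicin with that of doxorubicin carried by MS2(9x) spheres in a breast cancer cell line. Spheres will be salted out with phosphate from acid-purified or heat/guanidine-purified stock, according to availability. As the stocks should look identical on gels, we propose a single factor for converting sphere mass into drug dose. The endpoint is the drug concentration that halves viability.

Silk stocks that look identical on a gel can form spheres carrying quite different amounts of drug. Acid-purified silk, despite being less negative in solution, yields spheres about twice as negative that load around 1.7 times as much doxorubicin. A shared conversion factor could therefore make a dosing error look like a change in potency. That ratio belongs to one batch and recipe and will not serve as a correction factor.

Acid stock will be the default. It will be confirmed free of nucleic acid by dye assay, because such contamination also binds doxorubicin.

For every sphere lot, 1 mg will be held overnight in 1 ml of water containing 25 µg of drug. Loading will be the drug added minus the drug left in the supernatant, divided by sphere mass. The total drug concentration in each well will be that loading multiplied by the sphere concentration. Release into culture medium will be measured separately.

Viability curves will be fitted against these lot-specific doses, and any heat/guanidine lots will be reported as their own group.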